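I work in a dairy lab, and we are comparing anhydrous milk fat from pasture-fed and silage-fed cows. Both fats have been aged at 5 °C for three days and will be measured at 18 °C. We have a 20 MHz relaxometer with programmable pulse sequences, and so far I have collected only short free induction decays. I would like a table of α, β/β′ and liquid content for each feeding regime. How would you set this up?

Avoid fitting one curve per phase. The α Gaussian can take up poorly fitted β/β′ signal, making α look dominant in soft fat even when it is absent.

Remeasure replicate tubes, collecting about 100 µs of free induction decay and then CPMG echoes until the liquid signal fades. Solve for amplitudes alone by non-negative least squares, using these components:

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 20 linear, 11–13 µs only |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 40 linear, A = 0.145–0.190 rad/µs |
| β/β′ | exp(−t/T) | 100 logarithmic, 17–45 µs |
| Semisolid | exp(−t/T) | 100 logarithmic, 50 µs–2 ms |
| Liquid | exp(−t/T) | 100 logarithmic, 2 ms–1.2 s |

Tune B for the smallest residuals on well-tempered fat, probably around 0.060–0.067 µs⁻¹, and then lock it. Divide each class total by the overall amplitude, merging the β/β′ rows and giving semisolid its own column.

These ranges come from cocoa butter, so check both milk fats by X-ray diffraction. Treat the table as semi-quantitative, and do not interpret differences of a few points.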